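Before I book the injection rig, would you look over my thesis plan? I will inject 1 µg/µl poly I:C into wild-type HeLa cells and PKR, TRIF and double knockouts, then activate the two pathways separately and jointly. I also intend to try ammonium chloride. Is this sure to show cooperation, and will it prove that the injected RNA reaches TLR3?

You can expect the cooperation, which is established for these cells at this dose. The plan will not prove delivery to TLR3, and that part of the mechanism remains open.

Give priority to the survival curves, with a PBS-injected control for each line. Wild-type cultures lose almost every injected cell, the majority by about six hours. PKR deletion stops efficient killing, TRIF deletion saves a fraction, and the double deletion protects completely. Incomplete rescue in the TRIF line is therefore the expected outcome.

For separate activation, use your PKR knockout with a gyrase B–PKR fusion. Set up untreated wells, 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, and the two together, and observe for 12 hours. The RNA alone does little, the kinase alone kills approximately half, and the combination leaves few survivors through a synergy that needs TRIF.

Harvest parallel wells at 3 hours for cleaved caspase 8 and the long and short cFLIP isoforms. PKR lowers cFLIP, which accounts for at least part of the effect. Knocking cFLIP down makes external poly I:C more lethal, while overexpressing it gives some protection from the combination.

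Apply ammonium chloride at 20 mM for six hours before injecting, and confirm by stress granule staining that PKR still works. Death will fall, although a drug side effect could produce that result even if a cytosolic sensor were engaging TRIF.

Two additions address your TLR3 question. Silence TLR3 and TRIF side by side, and name the receptor only if they protect equally. Then discharge the injection dose beside PBS-injected cells and look for nuclear IRF-3. A response there would mean that escaped RNA could supply the signal without any transfer from the cytosol.

Book the rig, add those two controls, and make PKR–TRIF cooperation the central claim of the chapter.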